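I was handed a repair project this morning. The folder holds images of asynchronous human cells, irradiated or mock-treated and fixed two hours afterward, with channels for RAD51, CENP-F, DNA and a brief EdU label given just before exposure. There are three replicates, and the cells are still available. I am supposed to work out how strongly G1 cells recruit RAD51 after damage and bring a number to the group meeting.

A quick count would credit G1 with damage that may have been inflicted in G2 or mitosis. If such a cell divides before fixation, I get two damaged nuclei, both 2N and CENP-F-negative. Neither has EdU, because the mother had left S before labeling. I can't count on the checkpoint to stop every division, and the mock samples have no radiation damage to pass on. These images only justify the phrase "in G1 at fixation."

What I need is a parallel culture in which no new daughters can appear.

1. I'll set up mock and irradiated cells, each with and without nocodazole, matching the solvent.
2. I'll try 50 ng/mL and settle on the lowest concentration where mock cultures pile up in mitosis with no anaphase or telophase figures.
3. The drug goes in an hour before exposure and stays until fixation two hours after it. I must remember it in replacement medium, since the arrest is reversible.
4. I'll keep EdU on throughout and reject labeled nuclei, because weak CENP-F could let early S through. Mitotic and 4N cells go too, in case some slip out of arrest.
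5. I'll score around 200 G1 nuclei per set in three independent experiments, recording the fraction positive. For crowded foci I'll use total focus area times mean focus intensity per nucleus.
6. I'll calculate irradiated minus mock within each treatment.

Losing the response under arrest would point to inherited damage, provided irradiated S/G2 cells still make RAD51 foci in the drug. Keeping it would support recruitment in G1, though not completed recombination. Keeping part would suggest both. I'll also stain for RPA, since RAD51 needs resected DNA.

I shouldn't prejudge this, as the supporting evidence is indirect and from a single fibroblast line and time. If the group wants overnight recovery, I'll track live cells, because long arrest creates its own damage.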